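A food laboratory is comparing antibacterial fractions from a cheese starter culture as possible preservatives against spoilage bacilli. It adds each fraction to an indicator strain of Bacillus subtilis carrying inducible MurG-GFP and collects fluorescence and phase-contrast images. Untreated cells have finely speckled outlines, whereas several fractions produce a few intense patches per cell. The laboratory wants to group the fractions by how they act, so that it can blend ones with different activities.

The grouping rule follows from what positions MurG.

MurG follows fluid membrane microdomains. Growing cells have many small domains, which explains the speckles. MurG apparently needs no membrane potential to bind, so depolarization should move it wherever those domains go.

MreB does need the potential. It clusters on depolarization and is thought to gather some domains while sparing others. Valinomycin therefore gives large MurG foci plus surviving small ones, which dwindle over time.

Vancomycin also gives large foci but abolishes the small ones, probably by drawing lipid II away from the remaining membrane. Nisin binds lipid II and forms pores, and it additionally displaces MurG into the cytosol.

All three routes yield intense patches, so grouping by patches would merge different activities. The distinguishing information lies in the rest of the cell, which leads to this procedure.

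1. Titrate the fractions and those three references to 50–70% growth inhibition without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, and include a matching medium control.
2. Treat near OD600 0.3 in rich medium at 30°C, since growth phase alters the speckling. Image at 10 and 30 minutes, excluding cells that have lost phase density.
3. Score large foci, small foci and cytosolic signal separately, and assign each fraction provisionally to the closest reference. Check for similar clustering with the fluid-domain dye DiIC12.
4. Test depolarization with both DiSC3(5) and GFP-MinD. Compounds can interfere with the dye, and MinD responds to some non-depolarizing drugs.
5. Overlay GFP-MreB images taken 30 seconds apart, considering only unclustered, membrane-bound signal. Complete overlap indicates arrested wall synthesis, whereas movement continues under valinomycin.

Let steps 4 and 5 decide the groups. The explanations above are inferred, the patterns come from one drug per class, and MurG was earlier described as insensitive to depolarization. Confirm the reference patterns locally before applying them to fractions.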